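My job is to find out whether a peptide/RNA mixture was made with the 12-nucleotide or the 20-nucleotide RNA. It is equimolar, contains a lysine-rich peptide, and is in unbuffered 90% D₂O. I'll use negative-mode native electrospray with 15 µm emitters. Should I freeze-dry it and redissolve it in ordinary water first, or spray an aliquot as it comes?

Spraying directly sends a solvent from earlier work into the measurement, and such leftovers can cut the response. Blood glutathione assays can read low after dichloromethane extraction, probably because lingering solvent inhibits the reporting enzyme.

Here D₂O may well hide the peptide, as it does in negative mode, probably through sodium adduction. To mislead me, though, it would have to hide something that my answer depends on. I only need the RNA's length, and RNA is largely spared. Eight nucleotides amount to about 2.5 kDa, far beyond any shift from deuterium exchange. Changing to H₂O would take time and could let the peptide mask the RNA.

I'll spray the aliquot as it comes, with the wide emitters, assign the RNA charge states, and match the mass to the nearer candidate.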